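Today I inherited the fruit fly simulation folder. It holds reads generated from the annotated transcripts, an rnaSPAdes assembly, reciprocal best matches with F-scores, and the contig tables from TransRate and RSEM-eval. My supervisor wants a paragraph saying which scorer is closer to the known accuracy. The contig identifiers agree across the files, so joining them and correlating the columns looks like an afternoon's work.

Before correlating, I should think about what a very low score means. It could indicate a misassembly. It could also belong to a flawless contig whose reads all went to a longer one that contains it. F would still call that contig excellent. If there are many, my comparison could mostly reflect how the tools handle redundancy.

I'll draw the scatterplots first and look along the bottom for high-F points. My flags will be TransRate's floor and impact scores no greater than zero. That second cutoff is only a starting guess, so I'll compare it with assigned reads, and check containment too.

Should I delete those rows? That alone would mean selecting on the very scores I'm judging. Keeping them alone could hide a reversal. I need both versions: Spearman with averaged ties on every match, then on the common rows left after removing either tool's flags.

I'll give my supervisor both, with rules, counts and paired bootstrap intervals on the gaps. Unless they agree, my paragraph will say that the bottom-scored contigs determine the ranking in this assembly.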